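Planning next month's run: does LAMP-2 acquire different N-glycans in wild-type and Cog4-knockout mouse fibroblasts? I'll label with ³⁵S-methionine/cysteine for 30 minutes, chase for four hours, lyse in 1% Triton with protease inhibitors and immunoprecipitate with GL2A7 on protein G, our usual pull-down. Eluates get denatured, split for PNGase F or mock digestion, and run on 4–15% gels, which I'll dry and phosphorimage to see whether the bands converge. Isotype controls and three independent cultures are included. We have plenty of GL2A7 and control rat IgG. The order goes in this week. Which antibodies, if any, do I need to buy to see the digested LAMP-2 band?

What has to recognise LAMP-2 once its glycans are gone? If I were blotting, I would need an antibody that binds the denatured, digested protein. Here, though, GL2A7 does its work in the Triton lysate, before PNGase F is added, and the image comes from sulfur-35 in the polypeptide. Removing N-glycans leaves those methionines and cysteines in place, and collapsing a broad smear into a tighter band should make it easier to see.

Could the knockout lane be empty because capture fails? Cog4 loss alters Golgi processing, so an antibody that required a particular mature glycan could miss the protein. I have no specific reason to suspect that of GL2A7, which is our working reagent for mouse LAMP-2 on protein G. Underglycosylated LAMP-2 might also turn over faster, but over a four-hour chase I would expect a weaker band at worst, and a different antibody would not restore degraded protein.

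Could something else pass for the product? I expect it somewhere around 40 to 50 kDa, close to actin and the IgG heavy chain. The antibody is unlabelled, as is the PNGase F, so neither will appear on the phosphorimage. Labelled actin could stick to the beads, but it would also show in the mock digest and isotype lanes. The real product should appear only after digestion of the specific pull-down, as the upper smear disappears, and my existing lanes already test that.

The bands might also fail to converge completely, because LAMP-2 carries O-glycans that PNGase F leaves behind and Cog4 loss could change those too. That would affect how I interpret a residual gap, but both bands would remain visible, and a gap that shrinks on digestion would still implicate N-glycans.

I'm confident the digested band will be detectable with what is already in the lab. I'll order no antibodies this week and run the experiment as planned with our GL2A7 and control rat IgG.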